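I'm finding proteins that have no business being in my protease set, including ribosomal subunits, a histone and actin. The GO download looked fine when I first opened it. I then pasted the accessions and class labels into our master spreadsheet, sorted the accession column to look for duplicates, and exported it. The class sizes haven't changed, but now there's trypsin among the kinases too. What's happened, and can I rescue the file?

Almost certainly you sorted the accession column on its own, leaving the labels in their original rows. That scrambles the pairings while keeping class sizes identical, and explains trypsin among the kinases. To confirm, look up trypsin and actin in the original download, where the labels should be right.

The data are recoverable, but sorting again won't fix them.

1. Save a copy of the damaged file and stop using the export.
2. If the spreadsheet is still open, undo past the sort, or restore an earlier copy from version history.
3. Otherwise, rebuild from the original GO download, which is the safest route anyway. Match labels by accession using XLOOKUP or a pandas merge, checking for accessions with more than one class. If the download is gone, repeat the query and note the new date.
4. Check the master's other columns, because anything that didn't move with the accessions is also mismatched. Restore those from their sources.
5. Compare all accession and label pairs with the download, then rerun anything built on the bad export.

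If the download itself has the wrong pairings, check the query and how the labels were assigned instead.

In future, find duplicates with COUNTIF or conditional formatting, which moves nothing, and keep a protein name column next to the accessions so that mismatches stand out.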